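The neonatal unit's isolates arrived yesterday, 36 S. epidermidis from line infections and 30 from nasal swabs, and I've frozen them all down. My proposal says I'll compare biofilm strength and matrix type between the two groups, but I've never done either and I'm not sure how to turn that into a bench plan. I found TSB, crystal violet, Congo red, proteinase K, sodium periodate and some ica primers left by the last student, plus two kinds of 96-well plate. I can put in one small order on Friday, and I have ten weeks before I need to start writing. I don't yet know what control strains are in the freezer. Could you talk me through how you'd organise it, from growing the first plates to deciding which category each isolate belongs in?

I'd measure strength with crystal violet, assign matrix type by dispersin B and proteinase K detachment, and use ica PCR as support. Congo red is too unreliable to decide categories. Dispersin B specifically cleaves the main matrix polysaccharide, PIA. Periodate can leave PIA-dependent biofilms intact, making a mixed matrix look like protein alone.

1. Before Friday, look for RP62A (ATCC 35984, polysaccharide biofilm) and ATCC 12228 (ica negative, poor biofilm). Order dispersin B and whichever strain is missing, plus anything you lack of flat-bottomed, tissue-culture-treated plates, agar, glucose and PCR reagents. Replace the proteinase K if old, and try to borrow a protein-dependent strain.

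2. In weeks 1 and 2, practise on the controls. Streak out, grow a colony overnight in TSB, dilute 1:100 in TSB with 1% glucose, and incubate 200 µl per well for 24 hours at 37°C without shaking. Wash gently three times with PBS, dry at 60°C for an hour, and stain with 0.1% crystal violet for 15 minutes. Rinse, dissolve in 33% acetic acid and read at 570 nm.

3. In weeks 3 to 5, test every isolate in triplicate on three days, with both groups, controls and blanks on each plate. Set the cutoff at the blank mean plus three SDs. Above that, up to twice the cutoff is weak, two to four times is moderate, and higher is strong.

4. In weeks 6 to 8, type the moderate and strong producers. Treat washed, unfixed biofilms with 20 µg/ml dispersin B for 30 minutes at 30°C, or 100 µg/ml proteinase K in 20 mM Tris, pH 7.5, for two hours at 37°C, then stain. Over 50% loss against matched buffer with dispersin B alone suggests PIA, with proteinase alone protein, with both mixed, and with neither unclassified. Periodate's reliability varies between labs, so if you use it (fresh, 10 mM in 50 mM acetate, pH 4.5, two hours at 37°C), check it against dispersin B in parallel wells. Without dispersin B, record periodate-resistant biofilms as "PIA undetermined". Run the PCR on all 66, checking the primers on your controls first.

5. Keep weeks 9 and 10 for repeats and analysis. Use one mean per isolate, comparing absorbance by Mann-Whitney and categories by Fisher's exact test.

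Ask the unit now whether any isolates share a baby, since those aren't independent.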